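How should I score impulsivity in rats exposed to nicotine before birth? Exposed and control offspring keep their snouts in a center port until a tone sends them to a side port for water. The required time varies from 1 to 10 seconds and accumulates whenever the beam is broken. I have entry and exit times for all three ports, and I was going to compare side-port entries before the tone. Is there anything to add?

Rats pull out early and come straight back several times more often than they go all the way to a reward port. These canceled responses can reveal a group difference that your count would miss. Score each as a premature initiation, and score early side-port entries as false alarms. Exclude beam flicker and long absences using cutoffs chosen blind to group. Make both measures main outcomes, expressed as events per trial for each rat, and account for sex and litter. Analyze short and long holds separately, since differences may emerge only with longer waits.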